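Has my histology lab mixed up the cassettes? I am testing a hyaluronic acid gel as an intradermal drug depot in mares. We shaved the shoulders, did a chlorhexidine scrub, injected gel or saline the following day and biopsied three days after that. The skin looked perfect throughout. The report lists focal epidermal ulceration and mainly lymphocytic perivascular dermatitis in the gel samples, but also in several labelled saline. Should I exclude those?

Best answer: Keep them. Your razor and scrub can account for those findings without any labelling error. In horses, that combination can leave ulcers visible only under the microscope, and four days does not guarantee healing. Lymphocytes around vessels, macrophages beneath the ulcers and variable neutrophils all fit. Discarding the affected controls would make the gel look responsible for injury it may never have caused.

To check, prepare a fresh patch in exactly the same way, inject no gel or saline, and biopsy it after four days alongside untouched skin. Have everything read blind, with the epidermis scored apart from the dermal layers. Comparable ulcers in the uninjected, saline and gel sites implicate preparation. Only ulceration beyond that level belongs to the gel.

A tie would not clear the gel, though, since existing ulcers can hide new damage. To settle that, try gentle clipping and put off shaving until you are about to take the punch. Run a pilot, because this fix has not been validated, and ulcer frequency and healing time are poorly known.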